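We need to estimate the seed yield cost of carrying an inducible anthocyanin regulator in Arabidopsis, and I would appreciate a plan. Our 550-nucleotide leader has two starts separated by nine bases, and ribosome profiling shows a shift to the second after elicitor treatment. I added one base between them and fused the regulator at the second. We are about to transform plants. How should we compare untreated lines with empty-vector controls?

Revise the junction before transforming. Some ribosomes will probably pass the first start at rest and make your regulator, so a yield penalty could reflect avoidable continuous expression.

The most useful change is to combine a strong first start with a longer gap. Install an adenine-rich Kozak context with a purine at −3, and insert a 15-nucleotide spacer, for which five histidine codons will serve. Neither is dependable alone. Retaining your extra base gives 25 intervening bases, so the first start remains an out-of-frame decoy. Preserve the full leader, and allow no new start or decoy-frame stop before the regulator. Elicited ribosomes can still bypass a strengthened decoy, even with the native coding region gone.

This is a starting design drawn from one leader. Verify it in stable lines by immunoblotting untreated and elicited plants, looking for more protein without more mRNA. Agroinfiltration may give a misleading baseline, possibly because it triggers immunity.

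Then grow several independent, tightly controlled lines in randomized positions among empty-vector controls, and weigh the seed from each plant.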